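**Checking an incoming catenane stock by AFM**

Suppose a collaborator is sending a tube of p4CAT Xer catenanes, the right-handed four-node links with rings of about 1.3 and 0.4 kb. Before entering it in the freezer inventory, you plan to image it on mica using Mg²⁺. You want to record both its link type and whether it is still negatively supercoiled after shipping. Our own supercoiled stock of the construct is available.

A quick look could condemn a good shipment as relaxed, or approve a nicked one. Deposited this way, the supercoiled catenanes can be the more open and the nicked ones the more clustered.

1. **Prepare two references from the house stock.** Nick half an aliquot and mock-digest the other half. This step matters most, because it shows which appearance belongs to which state.

2. **Clean them alike and run a gel.** Differences in purification might alter shape, and the gel confirms each state without adsorption.

3. **Deposit references and shipment identically.** Leave about 5 ng in about 20 µl of 10 mM Tris, 25 mM MgCl₂ on the mica for 5 minutes. This favors traceable molecules at the expense of writhe, so scarce crossings do not prove nicking. Expect many clusters to remain.

4. **Wash and image in 20 mM HEPES pH 7.4, 3 mM NiCl₂.** Use 0.5–1 nm per pixel to help resolve crossings.

5. **Record link type on its own.** Correctly resolved crossings give a valid answer, since landing on mica cannot pass one duplex through another.

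6. **Give every molecule a shape class.** Use crossing regions and their branches to choose open, taut, clustered, bow-tie or unclassified. Omitting untraceable molecules would inflate the open share.

7. **Score about 100 molecules per reference blind, over three depositions.** This limits the influence of your expectations and of one odd surface.

8. **Let the references determine the entry.** If the supercoiled one is clearly more compact, read the shipment in the usual way. If not, you may test a 30-minute deposition in the imaging buffer, which retains more writhe but is not guaranteed to distinguish them. Without a clear distinction there, run the shipment beside both references and enter the state shown by the gel.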